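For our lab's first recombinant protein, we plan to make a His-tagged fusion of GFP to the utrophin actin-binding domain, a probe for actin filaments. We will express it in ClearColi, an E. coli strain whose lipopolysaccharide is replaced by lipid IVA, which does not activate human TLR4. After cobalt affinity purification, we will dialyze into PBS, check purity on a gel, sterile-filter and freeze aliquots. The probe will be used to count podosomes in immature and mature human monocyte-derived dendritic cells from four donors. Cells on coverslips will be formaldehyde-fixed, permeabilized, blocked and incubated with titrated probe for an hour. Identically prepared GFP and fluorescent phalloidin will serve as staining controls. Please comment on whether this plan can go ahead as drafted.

The main question is what travels with your probe from the bacteria to the coverslip, and whether it can do anything on arrival. Cobalt purification will leave some lipid IVA, lipoproteins and other bacterial material, and neither dialysis nor sterile filtration will reliably remove them. Lipoproteins can stimulate dendritic cells through TLR2 even when TLR4 is silent, and it is known that activation makes these cells dissolve their podosomes. In a live experiment, that could erase the difference you want to measure. Your cells, however, are fixed and permeabilized before they meet the preparation, so they cannot respond, and that concern falls away.

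The protein itself must also arrive able to bind. From general knowledge of these proteins, both GFP and the utrophin actin-binding domain fold well in E. coli and need no eukaryotic modifications. Cleavage could release fluorescent GFP that binds nothing, but your gel would reveal substantial breakdown. Some activity might be lost on freezing, which the titration will accommodate.

Next, the probe meets crosslinked actin. Formaldehyde generally preserves filaments in a form this domain recognizes, and podosome cores are dense, bright targets. If binding or access were poor, phalloidin would show cores that your probe missed. If the GFP portion or something in the preparation produced sticky puncta, the identically prepared GFP should show them, while aggregates of the fusion itself would not match the phalloidin pattern. The tendency of utrophin probes to stabilize filaments at high concentration does not matter once the cytoskeleton is fixed.

Finally, the counts come from both maturation states across four donors, which is reasonable for a difference that is usually large. I would expect many podosomes in immature cells and few in mature ones, and phalloidin will tell you whether a low count reflects the cells or the new reagent.

I am confident the plan is sound, and you can go ahead as drafted.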